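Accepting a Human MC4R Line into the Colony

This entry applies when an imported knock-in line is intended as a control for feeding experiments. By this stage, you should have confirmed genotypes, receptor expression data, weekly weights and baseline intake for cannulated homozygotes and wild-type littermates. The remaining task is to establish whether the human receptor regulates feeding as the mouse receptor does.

1. Use α-MSH. Mice do not make β-MSH, so responding to it cannot establish normal physiology.
2. Establish the minimum reliable intracerebroventricular dose in wild types, using three- to fivefold steps. This matters most, because the customary 1–2 nmol can overshoot the revealing dose 25- to 50-fold and let an impaired line pass.
3. Run vehicle, the minimum dose and a fivefold higher dose. The higher one distinguishes poor sensitivity from inability to respond. Our defaults are 40 and 200 pmol, delivered as 2 µL of 20 and 100 pmol/µL. They are not well established, so your pilot overrides them.
4. Inject two hours before the dark phase and measure intake for five hours. Scale to each mouse's baseline, because appetites vary.
5. Test the genotype-by-dose interaction, because separate significance tests do not compare genotypes.
6. Record a deficit limited to the low dose as reduced sensitivity. If both doses fail in knock-ins, check trafficking and try melanotan II. If all responses are maximal, repeat lower, since saturation conceals differences.
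7. Review weights, because impaired mice can become obese despite normal expression.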